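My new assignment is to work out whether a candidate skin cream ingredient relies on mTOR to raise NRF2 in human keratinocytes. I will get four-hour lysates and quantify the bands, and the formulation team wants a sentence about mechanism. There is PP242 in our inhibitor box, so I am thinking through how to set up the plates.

An NRF2 band lost with PP242 need not mean that mTOR is required. In HEK293T cells at ordinary oxygen, PP242 prevents drug-driven accumulation, yet Torin1, rapamycin and serum and amino acid starvation spare it. That picture varies by lab, and I must check whether it holds in keratinocytes.

I will compare all four against vehicle, with and without the ingredient, verifying inhibition through S6K1, 4E-BP1 and AKT Ser473 phosphorylation. Torin1, also an active-site inhibitor, counts most. If PP242 alone blocks the rise, my sentence will name only that compound.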